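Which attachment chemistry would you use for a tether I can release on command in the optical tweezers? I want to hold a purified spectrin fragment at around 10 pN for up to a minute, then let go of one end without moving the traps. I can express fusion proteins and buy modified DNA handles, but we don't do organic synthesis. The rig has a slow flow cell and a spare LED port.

I'd use a DNA handle containing a commercial photocleavable nitrobenzyl spacer and cut it with a 365 nm LED. It is covalent until illuminated, and release needs no flow.

1. Express spectrin with a ybbR tag at each end and couple purchased CoA oligos using Sfp. Alternatively, terminal HaloTag and SNAP-tag fusions with ligand-modified oligos give you defined orientation.
2. Anneal and ligate these to handles of roughly 1 to 2 kb. Make one handle with a primer carrying the photocleavable spacer between its terminal biotin and the DNA. A spacer within the duplex would leave the other strand bearing the load.
3. Put multiple digoxigenins on the other handle, since a single one may fail within your minute. Attach to streptavidin and anti-digoxigenin beads.
4. Check that your optics transmit 365 nm, shield the detectors with filters, and calibrate on DNA-only tethers at 10 pN. Start around 1 W/cm², expecting stochastic release over seconds, and increase the intensity for faster release.

Prepare handles under amber light, use an oxygen scavenger, and confirm that unilluminated tethers last the full minute. Release should drop the force to zero in one step.

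If UV is impractical, put a restriction site in one handle and flow in the enzyme. That is straightforward, but your slow flow cell will make the timing much less precise. You could also attach one end through the protein pair AsLOV2-Zdk2, which separates in blue light. It is noncovalent, so expect roughly a third of tethers to break during your minute in the dark, and release can take tens of seconds.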